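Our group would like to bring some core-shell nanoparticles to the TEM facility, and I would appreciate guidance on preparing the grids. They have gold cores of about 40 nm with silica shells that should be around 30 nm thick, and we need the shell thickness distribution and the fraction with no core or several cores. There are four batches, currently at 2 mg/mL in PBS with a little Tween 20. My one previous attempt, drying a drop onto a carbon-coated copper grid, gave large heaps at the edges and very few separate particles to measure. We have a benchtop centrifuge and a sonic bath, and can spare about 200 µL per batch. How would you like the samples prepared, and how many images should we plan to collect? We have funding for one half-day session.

Please wash the particles into water and dilute them, since the heaps most likely came from drying a concentrated drop containing salt and Tween. Do this soon, because silica can slowly dissolve in PBS.

Dilute 50 µL of each batch to 1 mL with ultrapure water and spin at about 5,000 g for 10 minutes, longer if the supernatant remains pink. Wash twice more, resuspend in 500 µL (about 0.2 mg/mL), and sonicate for two minutes. Coreless particles settle more slowly, so respin the supernatants at about 15,000 g for 20 minutes at each wash and pool the pellets, or you will undercount them.

Place 5 µL on a carbon-coated grid, freshly glow-discharged if possible, wait two minutes, wick it off and air dry. No stain is needed. Make a second grid per batch at a fivefold dilution, and bring the remaining suspensions. Without glow discharge, a final resuspension in ethanol improves spreading.

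Plan on 20 to 30 images per batch, allowing about 40 minutes each. Take roughly ten wide fields, 3 to 4 µm across, to classify at least 500 particles, which measures a 10% fraction to within about three percentage points. Use the rest, about 1 µm across, to measure 150 to 200 shells. Choose fields systematically across several grid squares, and include touching particles whose outlines are clear.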